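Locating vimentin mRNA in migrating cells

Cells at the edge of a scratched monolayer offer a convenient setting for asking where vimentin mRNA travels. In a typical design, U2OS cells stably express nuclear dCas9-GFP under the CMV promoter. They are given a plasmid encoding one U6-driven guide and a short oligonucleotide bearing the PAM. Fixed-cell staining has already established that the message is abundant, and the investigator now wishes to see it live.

Success depends chiefly on how much of the dCas9 receives a guide. CMV-driven production can overwhelm one U6 cassette, leaving nucleoli bright and vimentin mRNA undetectable. The investigator should therefore repeat the entire cassette, from promoter through terminator, three to six times within the plasmid. Where practical, Tet-On should replace CMV, with doxycycline adjusted until only nuclei fluoresce in guide-free cells. Extra guide increases labeling, while reduced protein lowers background. Few transcripts have been examined this way, so the copy number is best settled by imaging one, three and six copies in parallel.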